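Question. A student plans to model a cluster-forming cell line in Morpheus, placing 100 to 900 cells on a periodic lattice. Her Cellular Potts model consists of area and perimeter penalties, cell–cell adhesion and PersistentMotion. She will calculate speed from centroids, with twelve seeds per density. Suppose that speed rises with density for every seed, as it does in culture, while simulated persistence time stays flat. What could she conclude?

Model answer. Her interpretation depends on a property that the rules never impose, namely that each cell is a single body. A simulation is free to violate whatever has merely been assumed, and a driving force can favour the violation when ordinary routes are blocked.

Here a cell is only a set of pixels with one label. Area and perimeter penalties don't guarantee that those pixels touch, so a propelled cell can break up and pass through a neighbour. This probably inflates speed most in crowds, and she could credit adhesion and persistence with a behaviour that intact cells would not show. Flat persistence adds to the suspicion. The twelve seeds offer no reassurance, because all obey the same rules.

She can therefore conclude nothing about mechanism until she has checked cell integrity, since enforcing connectivity can turn such a rise into a fall. She should view dense runs with each cell coloured separately, count connected components per cell, allowing for the periodic edges, and plot the fragmented fraction against density. She should then repeat the whole series with ConnectivityConstraint as the only change, and confirm that isolated cells still migrate realistically, recalibrating if necessary. A rise that survives in intact cells can be investigated by removing terms in turn. One that vanishes with the fragments should be treated as an artefact.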